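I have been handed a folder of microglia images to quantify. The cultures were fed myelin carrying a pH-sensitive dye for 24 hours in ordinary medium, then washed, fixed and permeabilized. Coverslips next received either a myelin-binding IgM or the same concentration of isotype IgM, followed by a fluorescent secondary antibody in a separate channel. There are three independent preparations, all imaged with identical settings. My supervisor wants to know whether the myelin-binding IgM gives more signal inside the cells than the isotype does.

Most people would start by comparing the test IgM directly with its isotype, and that is my instinct too. Is there any reason to distrust that reference?

There would be if living microglia had met the antibodies while feeding. Control IgM can reduce myelin uptake over a day, so an inactive antibody can look stimulatory beside it. In that design I would need vehicle wells to establish an increase.

These cells, though, were fixed before either IgM arrived. Their uptake was already over, and neither antibody could have changed it. Here the isotype simply estimates how much an irrelevant IgM and the secondary stick to the specimen, which is the background I want.

I will go ahead with the ordinary comparison. I will outline cells by one rule throughout, subtract local background, and average the antibody-channel intensity for each condition in each preparation. Then I will calculate test/isotype and obtain a confidence interval from the three log ratios. A back-transformed interval above 1 will support staining beyond the isotype background.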